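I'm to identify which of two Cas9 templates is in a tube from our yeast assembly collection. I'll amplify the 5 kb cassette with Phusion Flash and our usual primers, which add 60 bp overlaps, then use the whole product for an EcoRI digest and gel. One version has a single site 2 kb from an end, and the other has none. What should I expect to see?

I'm identifying DNA by mobility, so close relatives could hide within a band. It's like a mass spectrum of organic matter, where one symmetrical peak can cover several nearly equal masses. This sort of long amplicon can probably lack terminal overlaps while appearing full length, and yeast given such DNA may assemble plasmids without it.

For that to mislead me, though, my answer would have to depend on the last few dozen bases. The site lies 2 kb inside, and none of this product will enter yeast. Even losing both overlaps couldn't make a cut pattern resemble an uncut one.

I expect bands near 2 and 3 kb for the first version, or one near 5 kb for the second. I'll keep the usual enzyme and run the digest as planned.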